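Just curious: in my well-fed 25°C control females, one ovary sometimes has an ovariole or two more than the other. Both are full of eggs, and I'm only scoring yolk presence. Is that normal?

Yes, that's normal. Each melanogaster ovary typically has around 15 to 20 ovarioles, and the two sides form independently during larval and early pupal development, so they often differ by one or two. The number is fixed before the adult emerges and has no bearing on your yolk score.

Carry on scoring each female once, as positive if either ovary has a yolky egg chamber (stage 8 or later). Two ovaries full of eggs are just what you want from well-fed 25°C controls.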